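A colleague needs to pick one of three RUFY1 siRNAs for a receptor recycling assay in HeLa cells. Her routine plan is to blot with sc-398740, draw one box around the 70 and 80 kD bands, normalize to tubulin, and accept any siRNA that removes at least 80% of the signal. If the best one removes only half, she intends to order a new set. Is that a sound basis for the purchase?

Redraw the box around the 80 kD band alone before ordering anything. In HeLa, this antibody's 70 kD band is non-specific and survives knockdown, even though it sits where the short isoform should. Counting it makes an effective siRNA look weak, and new siRNAs would face the same background. She should divide the upper band by tubulin, compare that with the control-siRNA lane, and report the loss as depletion of long-isoform RUFY1. The strongest siRNA that meets her 80% cutoff on that measure goes into the recycling assay.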